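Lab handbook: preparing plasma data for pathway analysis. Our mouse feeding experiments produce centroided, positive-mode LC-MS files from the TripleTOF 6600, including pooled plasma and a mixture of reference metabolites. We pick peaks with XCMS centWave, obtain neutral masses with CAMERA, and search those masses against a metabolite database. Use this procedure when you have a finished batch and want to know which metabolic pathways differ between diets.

Pathway results depend on which compounds receive a mass, and CAMERA assigns one only when it finds two related ions together. Step 2 matters most.

1. List reference ions. Choose known metabolites across the intensity and retention ranges, including early eluters, and record their co-eluting adducts and fragments from raw spectra. Checking protonated ions alone hides the losses that matter.
2. Pick peaks with the prefilter off. Use `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01, noise = 0)`, adapting peak width to the gradient. The default, `c(3, 100)`, requires three scans of at least 100 and can discard most companion ions in these files. Lowering `snthresh` cannot restore them, because the prefilter acts first. Allow for longer processing and a much larger table.
3. Tighten cautiously. Keep the strictest prefilter and `snthresh` that preserve your list. Adjusting only mass tolerance and peak width, manually or automatically, leaves the main loss untouched.
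4. Group with `groupFWHM`, then annotate with and without `groupCorr`. Lower the correlation cutoff if known pairs split, because real adducts can differ in peak shape.
5. Count correct reference masses. For each failure, establish whether the companion was undetected, grouped elsewhere, or absent from the adduct rules, since each needs a different repair.
6. Retain unannotated features as tentative [M+H]+ ions, because CAMERA will still miss some compounds. Both findMAIN and mzAdan accept lone ions, but give more candidates to verify.
7. Verify assignments before mapping pathways. Overlay extracted ion chromatograms, since creatinine can pass for dehydrated creatine. Inspect unusual mass errors, since [M+Ca-H]+ is only about 9 mDa below [M+K]+.
8. Record reference recovery with the prefilter on and off. Its effect depends on the reported intensity scale, and the limited evidence behind this procedure does not cover false discovery rates or quantitative precision.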